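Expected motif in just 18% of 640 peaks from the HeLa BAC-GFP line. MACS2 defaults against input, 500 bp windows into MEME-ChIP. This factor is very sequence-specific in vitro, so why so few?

My best bet is that a core of real sites is diluted by nonspecific peaks. Input doesn't control for what the GFP antibody and beads bring down, and highly active promoters turn up in many unrelated ChIPs. With only 640 peaks, a weak IP could leave these dominating the list.

First check the 18%, though. MEME-ChIP normally discovers motifs in just the central 100 bp, and its site count isn't a full census. Centre the windows on MACS2 summits, scan 100 bp either side with the known matrix in FIMO at p < 0.0001 (looser for a short motif), and compare with GC-matched open chromatin from HeLa. Then run CentriMo on the 500 bp windows and plot motif frequency by peak rank, in bins of 100. That should separate most of the possibilities in an afternoon.

If the motif is central and common in the top peaks but fades down the list, you have a weak tail, so use replicate IDR or q < 0.01. If the peaks without it sit at busy promoters and appear in unrelated HeLa GFP ChIPs, filter against an anti-GFP ChIP from parental cells or, better, a nuclear GFP line. Either way, remove blacklist regions and the BAC's whole source interval, whose extra copies can create false peaks that survive input and parental controls. Restore a peak in that interval only with independent support, such as a strong motif at a distinct summit.

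Strong, reproducible peaks elsewhere that survive those controls may reflect tethering by a partner. A different centrally enriched motif would support that, and depleting the partner would test it. Look for half-sites too, since cooperative binding can use weaker matches than those selected in vitro.

If even the best peaks lack central enrichment, check that the fusion is full length, nuclear and recovered in the IP, and whether the factor needs a stimulus. Then repeat in duplicate with about 20 million cells each, falling back on CUT&RUN or a tag at the other end if enrichment stays poor.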